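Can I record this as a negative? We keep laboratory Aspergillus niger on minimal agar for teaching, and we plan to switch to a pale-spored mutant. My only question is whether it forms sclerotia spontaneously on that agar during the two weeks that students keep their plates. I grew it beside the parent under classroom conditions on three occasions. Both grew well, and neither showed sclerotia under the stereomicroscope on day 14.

Yes. Blank plates mislead when you are asking whether a mutant has lost the ability to make sclerotia, because the laboratory parent makes essentially none without induction. That would call for malt extract agar with 1% Triton X-100. You are asking only what appears spontaneously on your classroom medium, and you tested exactly that, for the full period and with healthy growth. Adding an inducer would answer a different question. Record that no spontaneous sclerotia were seen on minimal agar within 14 days, and go ahead with the switch.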